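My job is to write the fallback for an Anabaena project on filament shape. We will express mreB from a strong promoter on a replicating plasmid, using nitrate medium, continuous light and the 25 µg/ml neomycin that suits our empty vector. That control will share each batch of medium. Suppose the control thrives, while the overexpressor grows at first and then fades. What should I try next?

Bad medium would be most people's guess, but a thriving control in the same batch argues against it. More telling is that our selection strength takes no account of what the plasmid makes. Heavy selection probably enriches for cells with many copies, which can be fatal when each copy adds a protein tolerated only within limits.

MreB could be such a protein, so I might discard a sound construct over its neomycin dose. That is just a suspicion in Anabaena. However, plasmid-driven BolA restricts wild-type Fremyella diplosiphon to about 3.5 µg/ml kanamycin, where the empty vector allows 50.

I should therefore be ready to go tenfold lower or more. With fresh transformants, I will halve the dose stepwise from 25 to about 0.8 µg/ml, testing plasmid-free filaments alongside. Early growth can flatter the dose about fourfold in Fremyella, so I will make several transfers, checking each supernatant for the blue of lysed cells. I will keep a dose only if growth continues without lysis and the plasmid stays.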